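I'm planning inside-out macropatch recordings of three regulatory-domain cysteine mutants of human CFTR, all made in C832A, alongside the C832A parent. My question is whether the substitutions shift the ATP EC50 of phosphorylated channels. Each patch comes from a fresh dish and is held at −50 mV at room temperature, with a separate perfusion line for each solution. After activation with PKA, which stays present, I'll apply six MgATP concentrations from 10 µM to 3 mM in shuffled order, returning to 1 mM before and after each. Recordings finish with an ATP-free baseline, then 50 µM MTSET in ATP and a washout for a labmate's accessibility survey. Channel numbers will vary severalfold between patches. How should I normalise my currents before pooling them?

The current you record is channel number times single-channel current times open probability, plus leak. At a fixed −50 mV, dividing by a reference from the same patch cancels the first two, so severalfold differences in channel number are harmless. Leak doesn't cancel and matters most at 10 µM, so your ATP-free baseline, taken once the channels have finished closing, must be subtracted first.

The ATP reaching the patch feeds PKA as well as CFTR. At the lowest concentrations the kinase will slow, and membrane phosphatases could gain ground, making lost phosphorylation look like weaker ATP sensitivity. With PKA always present and short applications, I expect little of that, and it would show as slow recovery on returning to 1 mM. Ordinary rundown is handled by your brackets, while shuffling stops it from tracking concentration.

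MTSET could certainly modify the introduced cysteines and alter gating, but it arrives after all your measurements, including the baseline. To affect the next patch it would need a route back, and fresh dishes and separate lines close the obvious ones. Your labmate's step can stay.

Then there is the reference itself. If a mutant is less sensitive, 1 mM may fall short of saturation, but that only rescales its curve vertically. The EC50 is unaffected unless you force the maximum to equal one.

So subtract the pre-MTSET baseline, then divide each steady test current by the mean of its two flanking, baseline-subtracted 1 mM currents. Fit each patch to a Hill equation with a free maximum, and compare log EC50 values against the C832A parent, treating patches as replicates and pooling the normalised points for display. As the one precaution, decide beforehand to exclude any point whose brackets differ by more than about 20 percent, since averaging may not describe a change that large. I'm confident this ordinary normalisation suits your design.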